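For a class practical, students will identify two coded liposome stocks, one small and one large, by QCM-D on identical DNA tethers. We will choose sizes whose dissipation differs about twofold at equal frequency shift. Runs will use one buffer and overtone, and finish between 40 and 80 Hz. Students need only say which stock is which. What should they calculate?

The runs will end at different loadings, so I first asked whether dividing by the loading signal could mislead. It can when numerator and denominator grow at different rates, and the resulting drift rivals the difference sought. Tethered liposomes do drift: ΔD/|Δf| varies as |Δf|^−0.15 without levelling off, which is why close comparisons use a in ΔD = a|Δf|^0.85.

Your loadings, however, differ at most twofold, which moves the ratio by about 10%. Your stocks differ by a factor of two, so even the least favourable pair of runs cannot swap their order.

The ordinary acoustic ratio will do. Have students zero both signals before injection, divide the final ΔD by the final |Δf|, and assign the higher value to the larger liposomes.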